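A sparse growth on agar without cysteine can get a bacterium dismissed as something other than Legionella pneumophila, which is supposed to need that nutrient. Yet some true isolates manage it, and fail the confirming antibody test too. Nobody knows why.

Fruit fly screens have their own wrongful dismissals. A line whose DNA looks normal at the expected site of damage can still lack detectable protein, perhaps because of a small defect farther off. The biology differs, but each test demands a sign that some real cases never give.

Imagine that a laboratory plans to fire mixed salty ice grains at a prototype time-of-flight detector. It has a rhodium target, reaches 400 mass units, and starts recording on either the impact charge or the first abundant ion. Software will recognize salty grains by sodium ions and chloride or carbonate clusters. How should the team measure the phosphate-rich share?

The grain at risk of dismissal is one that shows neither sign. On Cassini's Cosmic Dust Analyzer, recordings triggered by sodium omit its line. Chloride and carbonate grains are still known by their clusters, but phosphate grains apparently slip out, probably cutting their share nearly threefold.

For the prototype, this is only a suspicion. Since a spent grain allows no second test, the team should establish which lines ion triggering removes, crop them from impact-triggered spectra, and rerun the software. If phosphate grains preferentially lose their salty label, it should compare subtypes among impact-triggered spectra only, taking both count and total from that subset and borrowing no correction factor from Cassini.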